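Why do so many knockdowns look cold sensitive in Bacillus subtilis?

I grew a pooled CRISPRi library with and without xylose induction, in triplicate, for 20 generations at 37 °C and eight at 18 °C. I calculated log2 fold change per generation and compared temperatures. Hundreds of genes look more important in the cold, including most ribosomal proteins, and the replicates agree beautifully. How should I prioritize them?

Recheck them first. Depletion can plateau, so dividing by generations can exaggerate costs in the shorter screen. Plot warm against cold fold changes. Unless they follow a line of slope 2.5, calculate strain doublings, n = m + log2((x + 0.5)/b), from culture generations m and induced (x) and mean uninduced (b) counts per million. Align all induced samples by cyclic LOESS, convert the resulting n* to b × 2^(n* − m), rescale to original depth and round. Test the temperature-by-induction interaction, using generations only if the corrected slope remains 2.5. Validation is sparse, so confirm hits individually.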